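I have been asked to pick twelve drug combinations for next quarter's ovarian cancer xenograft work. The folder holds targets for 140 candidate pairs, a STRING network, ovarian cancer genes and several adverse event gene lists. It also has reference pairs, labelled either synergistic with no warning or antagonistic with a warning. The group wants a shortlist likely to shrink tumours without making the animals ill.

A hasty shortlist would drop pairs near toxicity genes and could lose my best candidates, since raw shortest-path separation tends to put synergistic, warning-free pairs nearer toxicity and disease genes alike.

I'll run a random walk from each pair's combined targets, with restart probability 0.5, then test non-seed genes above the probability curve's elbow by positive-tailed preranked enrichment. I'll favour high ovarian cancer enrichment with low general and liver toxicity enrichment, once my reference pairs confirm those directions. Heart and nerve scores can still point backwards, so those risks need separate assessment.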